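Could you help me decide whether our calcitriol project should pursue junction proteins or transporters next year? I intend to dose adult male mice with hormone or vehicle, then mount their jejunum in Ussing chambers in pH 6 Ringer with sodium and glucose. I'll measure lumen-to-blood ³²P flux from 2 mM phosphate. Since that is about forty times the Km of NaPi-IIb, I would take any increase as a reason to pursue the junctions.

That reading could commit your year to the wrong route. In this preparation, absorption at 2 mM is larger than reverse flux, so it overstates passive permeability. Working above the Km doesn't protect you, because a saturated carrier is still running at full speed.

What supplies the extra flux? My best guess is a carrier, and I would name NaPi-IIb first despite its sparse expression in jejunum. Without a clamp, a lumen-negative voltage might contribute too. I would proceed as follows.

1. Mount matched pieces from each mouse in oxygenated Ringer at 37 °C and pH 6.0. Use 145 mM NaCl, 3.6 mM KCl, 3.6 mM NaHCO₃, 5 mM glucose, 1 mM MgCl₂ and 1.3 mM calcium gluconate. Allow 30 minutes to settle and clamp to 0 mV.

2. Test the passive route with 70 mM NaH₂PO₄ plus tracer. Diffusion dominates at this level and the directions give similar values, making this your main comparison for the junctions.

3. In other pieces, apply 2 mM with tracer, luminally in one and serosally in its partner. Do this for both treatment groups.

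4. Sample receivers at 0, 60, 90 and 120 minutes. Convert counts using donor specific activity, and divide the steady slope by area for flux. Divide again by donor concentration for permeability.

5. Wherever absorption exceeds reverse flux, try a NaPi-IIb inhibitor or sodium-free buffer. If the gap closes, calculate passive permeability from the blocked or reverse flux. If it stays, you have only total permeability at 2 mM.

The 70 mM results won't apportion absorption in living mice, whose luminal phosphate is around 6–35 mM, but they can guide your choice. Pursue junctions if calcitriol raises passive permeability, transporters if it widens a gap that you can block, and both if it does both. If only an unblockable gap grows, or nothing changes, hold off on either commitment.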